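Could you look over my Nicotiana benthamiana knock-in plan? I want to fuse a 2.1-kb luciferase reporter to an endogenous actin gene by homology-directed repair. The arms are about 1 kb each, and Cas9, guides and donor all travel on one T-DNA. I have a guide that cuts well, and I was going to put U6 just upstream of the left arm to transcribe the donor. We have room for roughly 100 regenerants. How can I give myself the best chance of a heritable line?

Knock-in signal can depend on which end of the donor carries the promoter. Your layout may give no gain, while U6 reading backward from outside the right arm may give severalfold more. Build both, plus a promoterless reference, and flank each entire module with guide sites.

Make sure the luciferase is in frame and contains an intron. Infiltrate with the same nuclease and guides, read activity at two days, and express it relative to the reference in at least three independent experiments. Regenerate with the winner. The right-end preference has little evidence across loci, but it is the default if you cannot screen.

Do this before changing promoter class, because U6 may open the duplex without transcribing your whole insert. Avoid simply reverting to the promoterless donor, which could fill your space with negative plants.

A 95% chance of one or more events takes ln(0.05)/ln(1−p) plants, so your space suffices if the frequency p reaches about 3%. Sequence both junctions from outside the arms, then confirm full-length insertion and segregation in progeny.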